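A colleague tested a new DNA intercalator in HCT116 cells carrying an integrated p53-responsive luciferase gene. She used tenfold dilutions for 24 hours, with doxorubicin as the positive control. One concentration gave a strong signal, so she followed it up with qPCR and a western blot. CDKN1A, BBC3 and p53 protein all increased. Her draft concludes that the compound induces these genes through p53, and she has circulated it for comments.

The draft needs an experiment in which p53 is missing. Intercalators that destabilize nucleosomes can activate an integrated reporter without it, and at least one also induces endogenous targets, so the qPCR is vulnerable to the same confounder as the luciferase. Protein can accumulate without driving the response. Doxorubicin adds little, because it evicts histones as well as breaking DNA.

The essential revision is to repeat both readouts in parental cells and matched pooled knockout clones. She should demonstrate loss of p53 in drug-treated lysates, as resting cells contain very little. Expressing dominant-negative p53 would corroborate the result.

Each plate should carry bleomycin, which leaves nucleosomes intact and should activate the reporter only in parental cells. Aclarubicin should activate it in both genotypes and serves as the chromatin-damage control.

Her dilution series is too coarse for a bell-shaped response that may peak within about a threefold range. I suggest steps of twofold or less, with ethynyl uridine incorporation to reveal global changes in transcription.

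After adjusting for cell number, she should give each genotype's treated-to-vehicle ratio and treated-minus-vehicle difference. Basal luminescence can fall by hundreds of times after knockout, making a ratio alone misleading, and those low readings must exceed background.

Loss of induction would support her conclusion. Continued induction would establish a p53-independent component without excluding a contribution from p53 in the parental line. She should then look for loss of the micrococcal nuclease ladder or of chromatin-bound histones. Parallel comet, γH2AX and p53 phosphoserine 15 measurements should barely move if only chromatin is damaged.

Results differ between laboratories and few lines have been examined, so she should test each target in her own cells without assuming the outcome. For now, the sentence should read, "Reporter activity and target transcripts increased, and p53 dependence was not tested."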